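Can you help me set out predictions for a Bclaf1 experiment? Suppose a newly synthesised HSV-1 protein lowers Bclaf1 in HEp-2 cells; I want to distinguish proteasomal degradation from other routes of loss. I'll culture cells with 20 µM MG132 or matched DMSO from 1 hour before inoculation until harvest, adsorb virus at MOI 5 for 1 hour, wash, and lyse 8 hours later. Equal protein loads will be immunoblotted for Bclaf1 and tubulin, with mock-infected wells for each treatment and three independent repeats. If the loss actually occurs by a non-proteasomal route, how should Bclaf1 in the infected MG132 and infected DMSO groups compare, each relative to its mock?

MG132 inhibits the proteasome for every process that needs it, including the start of HSV-1 infection. Proteasome activity supports delivery of incoming capsids to the nucleus and efficient viral gene expression. At 20 µM, present from before inoculation, the drug is likely to reduce viral protein synthesis substantially, and MOI 5 cannot be relied on to overcome that.

Your proposed effector has to be newly made. So even with a non-proteasomal route, expect Bclaf1 to fall in infected DMSO cells but stay closer to its mock level in infected MG132 cells. That partial or complete rescue would look just like blocked degradation. Neither tubulin nor the mock wells would reveal that the infection had been weakened.

Add MG132 later, roughly 3 to 4 hours after infection, ideally before much Bclaf1 has gone. Blot for ICP4 and a later viral protein, plus the effector if known, and confirm inhibition by ubiquitin conjugate accumulation. With viral expression comparable, a non-proteasomal route should give similar Bclaf1 loss in both groups.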